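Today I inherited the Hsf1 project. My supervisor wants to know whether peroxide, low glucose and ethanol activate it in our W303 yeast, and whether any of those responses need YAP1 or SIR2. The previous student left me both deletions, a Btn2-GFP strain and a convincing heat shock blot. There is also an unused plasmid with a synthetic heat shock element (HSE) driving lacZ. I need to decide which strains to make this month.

That blot tells me only that Btn2-GFP reports heat. Like tagged Hsp26, it might pick up starvation and barely notice peroxide, while HSE-lacZ might do just the reverse. If I screened by blot and saved the plasmid for confirmation, I could lose peroxide in the first round and starvation in the second.

So I will make separate lacZ, Btn2-GFP and Hsp26-GFP strains in all three backgrounds. Other groups' findings do not all agree, which means I must see the pattern in W303 for myself.

Wild type comes first, at OD600 0.2-0.8, with every reporter meeting every stress over several doses and times. I will include millimolar peroxide and a few hours in 0.05% versus 2% glucose, transferring the mocks too. A table of treated/mock ratios will show which reporters respond repeatably to what. Ethanol is unfamiliar, so it keeps the whole panel.

Any single responder gives me a candidate, which I will test by mutating its HSEs. Then I can score the deletions with the assigned reporters, using a second stress to show that each still works. Heat may not serve for that, since losing SIR2 can remove the lacZ heat response.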